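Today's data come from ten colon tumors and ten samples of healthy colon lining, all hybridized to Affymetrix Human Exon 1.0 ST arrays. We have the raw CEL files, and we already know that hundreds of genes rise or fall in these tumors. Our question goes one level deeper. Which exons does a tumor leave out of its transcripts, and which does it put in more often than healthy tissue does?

The usual recipe subtracts an IterPLIER gene change from a PLIER exon change. But IterPLIER tends to report larger changes, so you subtract too much. Exons in up-regulated genes then look skipped, and exons in down-regulated genes look included, even when splicing is unchanged. Stricter p-values won't rescue you. Instead, summarize both exons and genes with RMA, and calculate the splicing index as the exon's log2 change minus the gene's. Then plot that index against the gene's log2 change. The correlation should be near zero, and a downward slope warns that expression is masquerading as splicing.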